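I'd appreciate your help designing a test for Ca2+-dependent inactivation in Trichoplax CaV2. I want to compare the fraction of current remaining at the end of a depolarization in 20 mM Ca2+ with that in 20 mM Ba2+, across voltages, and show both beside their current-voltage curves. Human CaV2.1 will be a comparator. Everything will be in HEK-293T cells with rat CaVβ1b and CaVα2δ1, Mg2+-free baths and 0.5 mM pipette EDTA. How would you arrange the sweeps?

First make your Ba2+ reference reproducible. Trichoplax CaV2 gives stable Ca2+ responses in this preparation, but each ordinary Ba2+ pulse peaks lower than the previous one, even after a 60 s pause. This loss between pulses is distinct from the decline within a pulse that you want to measure, and it skews the reference current-voltage curve.

To stop it, begin every test depolarization with a 50 ms prepulse to -200 mV. Return to -100 mV for 30 s between sweeps. Do this from the start of each recording, for both ions and both channels. Trichoplax currents in Ca2+ and human CaV2.1 currents in either ion seem unchanged by the prepulse, and including it gives every condition the same voltage history.

The Trichoplax Ba2+ current will hold at a level below where it would have started without the prepulse, though still above the Ca2+ current. Describe the prepulse with any Ba2+/Ca2+ ratio you publish. Then divide the end-of-step current by the peak of the same sweep, and compare those fractions between ions at each voltage.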